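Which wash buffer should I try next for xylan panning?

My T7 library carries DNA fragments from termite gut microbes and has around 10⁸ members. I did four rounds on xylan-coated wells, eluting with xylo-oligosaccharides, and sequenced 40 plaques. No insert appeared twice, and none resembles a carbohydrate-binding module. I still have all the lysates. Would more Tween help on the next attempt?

Keep your buffer for now and take the fourth lysate on to round eight. A working selection could look exactly like yours.

Many displayed copies and a specific eluent do not guarantee fast enrichment against a glycan. You may net only about 15-fold per round. A binder present once in 10⁸ would now be near one in 2,000, and 40 plaques would miss it about 98% of the time.

Work it out with rounds = log(desired odds / initial odds) / log(enrichment). For a 10% share, the desired odds are 1:9, giving six rounds at 15-fold or seven at 10-fold. Those rates are not well established across ligands, so measure yours by spiking a known xylan binder into insertless phage, down to 10⁻⁸, and scoring plaques by PCR each round.

As you continue, swap between 3% BSA and 5% skim milk every second round. Look for repeated inserts, since titer alone can mislead, and verify them as purified proteins. Bear in mind that further panning cannot recover a clone that its competitors outpace.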